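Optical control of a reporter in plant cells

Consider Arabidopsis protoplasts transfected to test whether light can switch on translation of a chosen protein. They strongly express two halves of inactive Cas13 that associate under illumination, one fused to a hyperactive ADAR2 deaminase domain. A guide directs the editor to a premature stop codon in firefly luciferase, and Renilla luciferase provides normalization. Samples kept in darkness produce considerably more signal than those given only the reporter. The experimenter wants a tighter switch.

Light controls recruitment, but the deaminase is always active. When hyperactive and abundant, it can restore the reporter without any guide, so trimming spacers may remove little background.

Subtract the reporter-only signal from both the guide-free deaminase-half signal and the complete dark signal, then divide the first difference by the second. A large fraction calls for comparing deaminase variants, including wild type, at equal expression. E488Q/T490A tends to increase dark and induced signals together, so select on light/dark ratio and adequate yield. Evidence across systems is limited, so measure this fraction in the protoplasts themselves.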